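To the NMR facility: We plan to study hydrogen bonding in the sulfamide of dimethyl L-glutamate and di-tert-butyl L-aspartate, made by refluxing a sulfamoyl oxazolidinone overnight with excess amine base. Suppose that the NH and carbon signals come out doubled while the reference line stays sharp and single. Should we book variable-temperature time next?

Reply: Bad shimming would be most people's guess, but it would distort the reference too. I'd look at the vigorous step before the measurement, since preparation can introduce variety that then gets credited to the molecule. PCR offers a loose parallel, when strands of two splice variants swap partners and the hybrids are taken for new variants.

Here you could mistake two compounds made in the flask for two conformations of one. Published oxazolidinone conditions can give diastereomers with aspartate and glutamate, probably through α-deprotonation, although evidence is limited. The second set could be substantial.

Before booking, remake the sample. Heat the dimethyl glutamate hydrochloride with 3.3 equivalents of sulfuryl chloride and no base, and evaporate thoroughly. Couple that sulfamoyl chloride on ice with triethylamine, finishing with 30 minutes at room temperature. Send us both batches, and a reference made from D-aspartate ester. If inversion is responsible, spiking with that reference should enlarge the second set.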